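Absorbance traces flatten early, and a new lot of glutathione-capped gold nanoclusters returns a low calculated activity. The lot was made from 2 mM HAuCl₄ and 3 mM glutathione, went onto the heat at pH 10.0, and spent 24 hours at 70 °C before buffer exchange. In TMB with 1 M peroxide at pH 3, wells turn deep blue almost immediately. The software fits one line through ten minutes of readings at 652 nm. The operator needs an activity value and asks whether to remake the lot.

Dilute the clusters and fit only the initial straight part of the trace. A line drawn through a rapid rise and a long plateau underestimates the rate, so an active lot can receive a poor score.

Remaking is worthwhile when clusters have been grown in the unadjusted mixture, near pH 2. Such material can be roughly thirty times slower than material grown in base while showing similar size and ligand content. This lot was already at pH 10 when heating began, so that cause is absent. Its assay is also suitably acidic. Keep the lot and carry out an ordinary rate measurement.

1. Determine the gold concentration of the purified stock, since recovery from the filters can vary.
2. Prepare serial dilutions, starting with tenfold, hundredfold and thousandfold. Use the same diluent and the same sample volume throughout.
3. Set up replicate wells with fresh TMB, including blanks that receive diluent without clusters. Keep the final conditions at about pH 3 and 1 M peroxide.
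4. Have the reader ready before adding the peroxide. Mix promptly and record at 652 nm at short intervals, running only a few wells at once if necessary.
5. Inspect the traces and select dilutions that rise linearly from the first readings within the instrument's range. Dilute further if all of them still bend early.
6. Fit that early interval and subtract the blank's slope over the same interval.
7. Divide each corrected slope by the gold concentration in the well. Confirm that a further twofold dilution approximately halves the corrected slope.

Report the resulting activity with the temperature, assay pH and substrate concentrations. If a reference lot is available, measure it on the same plate at equal gold. Save the working dilution and fitting window in the reader's protocol, and leave the synthesis as it is.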